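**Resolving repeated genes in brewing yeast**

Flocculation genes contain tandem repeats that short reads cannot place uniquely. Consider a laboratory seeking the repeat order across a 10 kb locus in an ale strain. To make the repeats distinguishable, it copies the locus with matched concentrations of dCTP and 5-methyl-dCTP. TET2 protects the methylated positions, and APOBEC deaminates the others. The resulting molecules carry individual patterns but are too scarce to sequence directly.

The conventional next step is long-range PCR with the four standard nucleotides, yet converted DNA of this size may yield little or no complete product that way. Supplying 5-methyl-dCTP during amplification, in addition to the initial copying, can allow efficient recovery. The nucleotide thus serves twice: first to create the pattern, and then to help amplify it. Because methylcytosine still pairs with guanine, its second use changes no sequence information. Why it helps remains unknown.

A reasonable starting mixture contains 100 µM 5-methyl-dCTP, 100 µM dCTP, and 200 µM of every other dNTP, with 0.3 µM of each primer and about 2 mM total magnesium. The polymerase must both traverse uracil and incorporate the methylated nucleotide. Extension takes 10–15 minutes at 65–68 °C, and cycling should end as soon as enough full-length material has formed.

Support for this practice is still qualitative, so a new organism calls for parallel reactions with and without the supplement, judged on a gel. When yields are low, adjust the methylated proportion first. Lowering the extension temperature should not be assumed to achieve the same effect.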